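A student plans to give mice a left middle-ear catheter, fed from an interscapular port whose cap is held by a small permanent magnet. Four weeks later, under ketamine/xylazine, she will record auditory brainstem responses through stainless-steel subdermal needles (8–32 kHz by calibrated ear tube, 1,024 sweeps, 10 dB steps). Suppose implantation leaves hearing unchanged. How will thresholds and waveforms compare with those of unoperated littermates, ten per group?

If hearing is unchanged, any difference would have to come from how the sound is delivered or how the response is picked up. The magnet catches my attention first, because it sits a few centimetres from steel needles recording signals of only a few microvolts.

A stationary permanent magnet induces no voltage in stationary leads, however. I would need changing flux, for example from breathing moving the port relative to the wires. As a rough estimate, a change of 0.1 millitesla through a square centimetre over a tenth of a second gives 0.1 microvolt. Even ten times that would be smaller than the ordinary heart and muscle background. It is also slow, mostly below the recording passband, and not locked to the stimulus, so filtering removes most of it and 1,024 sweeps reduce the remaining noise about 32-fold. To move a threshold by a 10 dB step, it would have to raise the averaged noise floor substantially, which I find very unlikely. Some stainless steels are weakly attracted to magnets, but a small cap magnet should not shift needles seated at the scalp and ears, and the ear tube keeps the speaker at a distance.

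I also consider whether the catheter or scar could alter electrode placement or the fit of the ear tube. The catheter enters the middle ear and the port lies behind the head, so the usual needle positions and ear canal should remain accessible. Small placement differences mainly change amplitude slightly, and any real conductive loss is excluded by the supposition.

I therefore expect the implanted mice to match their littermates across 8–32 kHz, including in the left ear. Mean thresholds should agree to within one 10 dB step, with the usual waves I–V and comparable latencies and amplitudes. The magnet can stay in place during recording.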